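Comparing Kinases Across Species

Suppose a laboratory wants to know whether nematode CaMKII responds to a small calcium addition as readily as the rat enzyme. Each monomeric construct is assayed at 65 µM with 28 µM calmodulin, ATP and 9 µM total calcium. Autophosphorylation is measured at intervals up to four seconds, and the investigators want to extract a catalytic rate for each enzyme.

A fitted rate is only as reliable as the assumed supply of activator. Under these conditions, an equilibrium calculation of fully loaded calmodulin can exaggerate product by about two orders of magnitude, making both enzymes appear sluggish when fitted. Limited calcium is dispersed among partly filled molecules, and the quick N-lobe tends to empty while the slow C-lobe retains its ions. Forbidding those molecules to bind kinase introduces a much smaller, opposing error.

Fit a kinetic scheme instead. Represent the nine combinations of zero to two ions per lobe, each free or attached to kinase, and conserve calcium throughout. Require any step that tightens kinase binding to show equally tightened calcium binding on the kinase. Allow calmodulin-bearing subunits to pair, with starting phosphorylation rates of 1 per second for full loading and a tenth to a twentieth of that for one lobe.

Before attributing a difference to catalysis, check whether uncertain pairing affinities could explain it. The error sizes are model predictions, so recompute them using each species' parameters.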